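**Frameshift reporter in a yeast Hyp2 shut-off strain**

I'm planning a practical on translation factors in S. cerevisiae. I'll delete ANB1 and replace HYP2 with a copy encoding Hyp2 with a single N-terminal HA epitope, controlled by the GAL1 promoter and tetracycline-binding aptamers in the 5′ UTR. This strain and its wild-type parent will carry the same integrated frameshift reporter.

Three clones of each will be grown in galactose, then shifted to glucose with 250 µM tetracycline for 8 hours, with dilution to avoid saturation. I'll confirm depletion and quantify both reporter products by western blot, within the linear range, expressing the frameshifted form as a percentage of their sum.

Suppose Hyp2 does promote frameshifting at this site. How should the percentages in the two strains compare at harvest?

Glucose represses the GAL1 promoter, and tetracycline binding to the aptamers blocks translation of the remaining mRNA. Existing Hyp2 then declines through turnover and growth, and with ANB1 deleted there is no second eIF5A to take over. If Hyp2 promotes frameshifting here, a smaller share of ribosomes will shift frame as it runs out. Overall translation will also slow, but expressing the frameshifted product as a fraction of both forms largely cancels changes in total reporter output.

Could the HA tag weaken Hyp2 before the shut-off? With ANB1 gone, the tagged copy is the only source of an essential protein, so clones that grow well in galactose must retain substantial function. Any mild defect would lower frameshifting, the same direction as depletion, and would matter little once most of the protein has gone. To reverse the prediction, the depleted cells would somehow need more Hyp2 activity than the parent, which keeps its native gene throughout. The tag therefore does not change the comparison.

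Reporter made before Hyp2 became limiting will partly remain at harvest, and some frameshifting may continue without the factor, so expect the longer band to weaken relative to the shorter one without necessarily disappearing.

**After 8 hours, the percentage of frameshifted product should be lower in the three Hyp2 shut-off clones than in the identically treated wild-type clones.**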